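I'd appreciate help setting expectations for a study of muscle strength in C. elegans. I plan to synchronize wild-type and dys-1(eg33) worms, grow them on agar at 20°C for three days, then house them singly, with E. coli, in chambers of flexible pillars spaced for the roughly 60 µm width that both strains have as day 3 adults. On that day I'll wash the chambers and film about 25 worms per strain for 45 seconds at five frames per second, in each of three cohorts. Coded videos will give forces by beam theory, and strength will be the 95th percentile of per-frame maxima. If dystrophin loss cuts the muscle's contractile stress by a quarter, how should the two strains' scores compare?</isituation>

Each pillar acts as a small cantilever, so for modest bends its deflection is proportional to the force applied. A worm squeezing between closely spaced pillars has to push hard, and the 95th percentile of per-frame maxima captures its near-maximal efforts while discounting occasional tracking errors. Muscle force, in turn, is roughly contractile stress multiplied by cross-sectional area.

Body size could confuse that comparison, because a thinner worm is less confined and deflects the pillars less whatever its muscle quality. Here, however, both strains are about 60 µm wide on the day of filming, so they face the same confinement and should have similar muscle cross-sections.

The dys-1 worms should therefore score roughly a quarter lower, giving a mutant to wild-type ratio near 0.75, although crawling behaviour may keep the scaling from being exact. Individual scores will probably overlap, but about 75 worms per strain should resolve a difference of that size. Calculate one score per worm and compare strains with cohort as a blocking factor.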